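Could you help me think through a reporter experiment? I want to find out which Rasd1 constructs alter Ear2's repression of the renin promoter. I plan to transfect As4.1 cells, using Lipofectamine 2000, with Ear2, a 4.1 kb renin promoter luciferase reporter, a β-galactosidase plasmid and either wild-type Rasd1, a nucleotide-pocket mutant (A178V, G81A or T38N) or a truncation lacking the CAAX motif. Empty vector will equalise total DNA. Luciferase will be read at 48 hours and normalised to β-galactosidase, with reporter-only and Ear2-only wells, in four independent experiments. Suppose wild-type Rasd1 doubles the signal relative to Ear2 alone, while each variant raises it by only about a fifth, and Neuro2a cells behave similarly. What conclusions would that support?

Let's go through what each well receives. Lipofectamine stresses cells, and plasmid promoters compete for transcription factors, but equal DNA and reagent make those effects broadly common to all wells, particularly among Rasd1 constructs sharing a backbone. Lysis buffer and substrates are also shared. The β-galactosidase plasmid is less certainly inert, because Rasd1 signalling could affect its promoter. To create the whole result, though, wild-type Rasd1 would have to halve that denominator selectively. We would see that in the raw readings, and we have no particular reason to expect it.

Next we have the mutations themselves. Altering a nucleotide pocket can destabilise a GTPase, and removing CAAX changes its location and possibly its turnover. Equal DNA therefore needn't mean equal protein. We are comparing a 20% gain with a 100% gain, so on a roughly linear response each variant would need to fall to about a fifth of wild-type abundance. That is credible for an individual mutant, but less likely for all four, especially a tail truncation that leaves the folded domain intact. Neuro2a agreement argues against a cell-line peculiarity, although intrinsic instability would carry over.

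Finally, Rasd1 might raise promoter activity independently of Ear2. Our reporter-only wells tell us how much repression is overcome, while Rasd1 without added Ear2 would help show how specific that effect is, bearing endogenous Ear2 in mind.

We can conclude that wild-type Rasd1 counteracts Ear2's repression of this reporter in both lines, and that all four variant constructs do so much less effectively. The likeliest interpretation is that full activity depends on normal nucleotide handling and the CAAX motif. Before assigning that mechanism to any one variant, we should blot for comparable Rasd1 and Ear2 levels. These readings alone do not establish direct binding or regulation of the endogenous renin gene.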